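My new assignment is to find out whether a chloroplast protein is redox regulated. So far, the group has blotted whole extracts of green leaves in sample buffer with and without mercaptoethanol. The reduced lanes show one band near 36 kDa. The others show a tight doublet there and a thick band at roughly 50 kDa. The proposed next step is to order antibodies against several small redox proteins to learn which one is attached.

I see two observations here, and they need separate tests. The thick band lies where Rubisco's large chain, RbcL, swamps a leaf lane. Leaving out mercaptoethanol can raise nonspecific staining of RbcL, so disappearance on reduction does not demonstrate a partner. The mass is no comfort either, since almost any protein this size plus a thioredoxin would land nearby.

I will hold the antibody order and superimpose the blot on a total protein stain. If the shapes coincide, my working label is RbcL background. Support for this effect is thin and its mechanism is unknown, so I will check with a null mutant run without reductant. A surviving band cannot be our protein. Failing a mutant, I will deplete Rubisco and see whether the band goes while the monomer stays.

The doublet is the better lead, because an internal disulfide usually makes a monomer run slightly faster. After acid extraction and alkylation, I will ask whether darkness favors the faster form and whether 5–10 mM DTT favors the slower one. A variant lacking the cysteines should not shift.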